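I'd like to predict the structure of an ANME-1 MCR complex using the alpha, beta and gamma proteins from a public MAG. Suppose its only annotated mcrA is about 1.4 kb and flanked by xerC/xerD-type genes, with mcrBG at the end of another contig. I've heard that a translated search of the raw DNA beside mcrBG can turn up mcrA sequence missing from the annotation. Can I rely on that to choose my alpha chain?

Without it, you risk building the complex around a truncated protein from another locus, roughly a hundred residues short. Several ANME-1 MAGs with that layout do have an unannotated mcrA fragment beside mcrBG.

The search is a reasonable first move and can recover such fragments, but it reaches only as far as the contig does. It won't supply a whole chain, and finding nothing in a tiny stretch settles nothing.

Extract the DNA from mcrBG to the contig end and search all six frames against a full-length ANME-1 McrA. Align any hit and the short protein to that reference. Complementary pieces at contig ends would fit a split gene. Shared positions, given those integrase neighbors, favor two loci, and I would expect the operon copy to be complete in the organism, though mixed strains can mimic this.

If you need this exact population's protein, try long reads or PCR across the gap, should material be available. Otherwise, with two loci or an unclear result, take all three chains from a close relative with an intact operon.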